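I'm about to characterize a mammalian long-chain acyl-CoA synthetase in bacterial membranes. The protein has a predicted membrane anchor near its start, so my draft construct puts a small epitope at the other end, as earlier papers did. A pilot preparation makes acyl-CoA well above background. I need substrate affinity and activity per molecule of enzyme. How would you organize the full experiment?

Change the construct first. Put His6 and a short linker at the N-terminus, keep the anchor, and terminate translation right after the final native residue. Avoiding the anchor seems sensible, but the opposite end belongs to a domain thought to close during catalysis. In human ACSL6, tagging there can reduce activity per molecule by about an order of magnitude compared with tagging the front. Enough activity remains for a pilot to look successful, and published fusions may share the defect.

Experience differs among labs, and your enzyme may respond differently, so test both tag positions against an untagged version. Express each on its own, alongside an empty-vector culture.

Quantify monomer plus dimer using the same antibody to the synthetase throughout. Run substrate series at roughly 0.1 mM Triton X-100, choosing ATP within 1–20 mM and staying under 20% conversion. Divide background-subtracted rates by enzyme amount, then fit Km and Vmax. An N-terminal tag is not guaranteed harmless either, so let the untagged protein decide any disagreement.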